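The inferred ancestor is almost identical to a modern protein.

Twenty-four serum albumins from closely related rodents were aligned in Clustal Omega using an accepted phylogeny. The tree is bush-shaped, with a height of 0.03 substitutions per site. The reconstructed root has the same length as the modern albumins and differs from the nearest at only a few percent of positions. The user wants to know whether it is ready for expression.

Such data arise when lineages have separated recently and accumulated few changes. A correct guide tree can impair Clustal Omega's root reconstruction in bush-shaped families, but that concern applies with plentiful indels and divergence around one substitution per site. At a height of 0.03, alignment is straightforward and the choice of program matters little. Keep the alignment and its guide tree. Confirm that the untrimmed alignment was used for marginal reconstruction with likelihood-based indels, review any weakly supported residues, and proceed to expression.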